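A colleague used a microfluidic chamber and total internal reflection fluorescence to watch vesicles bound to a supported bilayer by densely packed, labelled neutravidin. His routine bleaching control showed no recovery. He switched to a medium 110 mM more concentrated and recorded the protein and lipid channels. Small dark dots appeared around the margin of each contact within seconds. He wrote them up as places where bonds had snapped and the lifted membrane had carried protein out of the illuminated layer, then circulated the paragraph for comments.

Integrate the background-subtracted neutravidin signal over the whole adhered area, before and just after the dots appear. Follow the outline as it expands, and correct for photobleaching with an unshocked contact. Protein carried out of the evanescent field would lower the total, whereas bonds sliding within the contact would preserve it. The paragraph cannot claim rupture without this test.

Sliding is the expected outcome. The bleaching control shows only that thermal motion fails to rearrange the layer. A water blister stretches lipid-anchored bonds and creates a far steeper chemical potential gradient, under which even a nearly saturated layer gives way. Dense packing keeps blisters small and near the margin, but they still empty of linker. Missing bright rims would not argue against displacement, since the surrounding layer usually stays fairly even.

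Also confirm that the dots coincide with raised membrane, using confocal sections if necessary. If the total is steady, report that the data support intact displacement. Evidence for conservation is still limited, so check several contacts, and restrict the claim to early frames because rupture may follow minutes later.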